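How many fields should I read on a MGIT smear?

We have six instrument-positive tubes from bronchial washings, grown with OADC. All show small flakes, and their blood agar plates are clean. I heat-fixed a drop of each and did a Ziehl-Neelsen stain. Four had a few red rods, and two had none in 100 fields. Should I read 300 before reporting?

A count from a broth smear reflects only the cells that survived rinsing, and after heat fixation alone, many are gone. Reading more fields cannot recover them. Remake all six with a UV-C step, which makes the albumin from your OADC hold the bacilli to the glass.

Use 30–50 µL per 1 cm circle. Once it is thoroughly dry, fix at 65°C for 2 hours. Then place the exposed smear facing the lamps of a crosslinker for 10 minutes at around 3.5 mW/cm². If you have no crosslinker, close your biosafety cabinet and run its germicidal lamp over the slides for 4 hours or more. Stain as before, keeping your containment precautions.

The circle should stay cloudy, though only microscopy proves that cells remain. Before reporting, set your timing with triplicate exposures and paper-shielded partners, counted blind over 100 fields at 1,000×. Add a medium-only slide, because more debris sticks too. Check weak cultures separately, as UV can make bacilli stain faintly.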